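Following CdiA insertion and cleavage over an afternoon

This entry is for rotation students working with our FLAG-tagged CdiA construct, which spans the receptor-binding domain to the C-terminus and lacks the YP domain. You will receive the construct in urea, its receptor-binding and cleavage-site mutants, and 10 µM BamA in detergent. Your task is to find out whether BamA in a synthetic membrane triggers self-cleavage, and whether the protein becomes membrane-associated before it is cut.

1. Use DMPC, because this choice matters more than any other. Do not borrow E. coli polar extract from a BamA folding protocol. CdiA seems to bind BamA and enter the bilayer without its gating action, and extract will leave you with no detectable product. Saturated C10 and C12 PCs give less than DMPC, while longer or unsaturated PCs and short-chain PE or PG are unsuitable.
2. Add 40 µl of sonicated aqueous DMPC at 20 mg/ml to 200 µl of the BamA stock (Tris-buffered saline, pH 8, 0.03% dodecyl maltoside). This sets about 600 lipids per protein.
3. Take a BamA-free mixture through the same steps, because DMPC permits a little cleavage on its own.
4. Leave on ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes. Dilution lets BamA move from detergent into vesicles.
5. Spin for two hours at about 250,000 × g to collect them. Resuspend in 200 µl and sonicate briefly until translucent to disperse the pellet.
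6. Dilute CdiA freshly from urea to 1 µM with about 2.5 µM reconstituted BamA. Sample over four hours at 25 °C, keeping the block steady because DMPC melts near 24 °C.
7. Blot for the N-terminal tag and report cleaved/(cleaved + uncleaved), which allows for uneven loading. Expect upwards of two thirds with BamA and around a tenth without. Accept this background, since a stricter lipid can abolish the signal too.
8. Run both mutants to check specificity. The binding mutant should resemble the empty control, and the cleavage-site mutant should stay whole.
9. Pellet a 30-minute sample and wash with carbonate to remove loosely bound protein. About four fifths should remain, well before cleavage finishes.
10. Record the lipid and temperature, because other blends or temperatures may behave differently. These expectations rest on one fragment and do not cover membranes containing lipopolysaccharide.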